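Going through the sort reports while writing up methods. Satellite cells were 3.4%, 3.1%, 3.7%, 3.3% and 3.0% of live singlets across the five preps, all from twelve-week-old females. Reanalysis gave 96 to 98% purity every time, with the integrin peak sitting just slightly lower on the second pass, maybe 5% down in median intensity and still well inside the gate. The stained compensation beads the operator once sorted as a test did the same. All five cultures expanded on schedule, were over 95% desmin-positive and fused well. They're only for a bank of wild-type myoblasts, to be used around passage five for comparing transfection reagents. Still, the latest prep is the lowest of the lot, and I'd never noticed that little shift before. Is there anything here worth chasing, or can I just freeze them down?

Go ahead and freeze them down. Nothing here needs chasing.

A range of 3.0 to 3.7% is tight for five separate preps. One of them has to be the lowest, and the latest is only 0.1 percentage points below your second, with no steady decline across the series.

A slight loss of intensity on reanalysis is also normal, usually from a little photobleaching on the first pass through the lasers or some antibody coming off in the collection buffer. The beads did the same, which points to the stain and the sorting process rather than a change in the cells. Your purity, growth, desmin staining and fusion already show that these cultures are fit for comparing transfection reagents.

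Freeze them while they're still growing well, at around 50 to 60% confluence, and ideally by passage two or three so they have time to recover before use at passage five. About half a million to a million cells per vial in 1 mL of 90% serum and 10% DMSO works well, as does your usual freezing medium. Cool at about 1°C per minute to minus 80°C and move them to liquid nitrogen the next day. Keep the five preps separate, so you can test every reagent on each and have biological replicates.

For the methods, you can report that satellite cells made up 3.3 ± 0.3% of live singlets (mean ± SD, five preparations), with 96 to 98% purity on reanalysis. The intensity shift doesn't need a mention.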